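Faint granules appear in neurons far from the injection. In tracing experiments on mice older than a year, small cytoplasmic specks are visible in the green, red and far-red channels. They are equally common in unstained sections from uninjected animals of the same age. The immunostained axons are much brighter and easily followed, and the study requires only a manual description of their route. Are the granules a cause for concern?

No. The granules are almost certainly lipofuscin, the autofluorescent material that accumulates in neuronal lysosomes with age. Cytoplasmic specks that fluoresce across several channels are typical of mice older than a year, and finding them equally in unstained, uninjected animals shows that they do not come from the tracer or antibodies.

Because the axons are much brighter and are being followed by eye, the study can proceed with the existing sections and protocol. A few habits will keep the description clean:

1. Identify axons by their continuity through the section and their restriction to the tracer channel. If a speck could be mistaken for a bouton, check an unused channel, where lipofuscin will usually appear in the same position.

2. Do not score a distant soma as labeled on the strength of granules alone, since that could wrongly suggest retrograde or transsynaptic spread.

3. Keep an image of an age-matched, uninjected section taken at the same settings. Together with a sentence in the methods, it should answer any reviewer who notices the specks.

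Quenching is unnecessary here. It would become worthwhile if the study later needed automated area measurements, bouton counts or detection of very faint fibers. In that case, treat sections after immunostaining with TrueBlack or about 0.1% Sudan Black B in 70% ethanol for 5 to 10 minutes. Test a spare section first, because either can dim the real signal or add background at longer wavelengths.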